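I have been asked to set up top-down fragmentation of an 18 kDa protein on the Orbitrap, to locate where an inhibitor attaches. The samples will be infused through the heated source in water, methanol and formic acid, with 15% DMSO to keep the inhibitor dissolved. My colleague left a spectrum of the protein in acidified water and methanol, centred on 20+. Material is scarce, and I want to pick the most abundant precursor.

My instinct is to isolate 20+ or higher, since DMSO concentrates in droplets. But at 15% it can remove two or three charges, even from acid-unfolded protein. Multiplying 20 by 0.85–0.9 puts my first guess at 17+ or 18+.

Findings differ between labs, so I need to check. I'll infuse spare protein in the exact sample solvent with the final source settings, record every charge state, and choose the strongest. Then I'll isolate at M/z + 1.007, including the inhibitor in the average mass M, and confirm that peak in the sample.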